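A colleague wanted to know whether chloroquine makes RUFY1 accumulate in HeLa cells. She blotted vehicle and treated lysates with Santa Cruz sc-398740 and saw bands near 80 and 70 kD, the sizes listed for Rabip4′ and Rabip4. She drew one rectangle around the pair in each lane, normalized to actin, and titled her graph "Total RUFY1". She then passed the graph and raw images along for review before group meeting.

A pair of bands like this can arise when an antibody recognizes its target plus an unrelated protein that happens to migrate where a second isoform should. For sc-398740 in HeLa, depleting RUFY1 weakens the upper band and leaves the lower one standing. Her rectangle therefore mixes long-isoform RUFY1 with cross-reacting signal, however clean the blot looks.

If that extra signal is steady and makes up a fraction f of the vehicle sum, her graph shows (1 − f) × true fold change + f. With f at one half, a threefold accumulation would look twofold.

She should remeasure the existing images, enclosing just the 80 kD band and sampling background away from either band. Each corrected signal is then divided by actin and by the average vehicle ratio on the same membrane. The title should become "Long-isoform RUFY1".

This antibody's behavior has not been widely checked, and some short isoform may be hidden at 70 kD. Running lysate depleted of all RUFY1 isoforms would show whether the signal in her new rectangle drops as it should.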